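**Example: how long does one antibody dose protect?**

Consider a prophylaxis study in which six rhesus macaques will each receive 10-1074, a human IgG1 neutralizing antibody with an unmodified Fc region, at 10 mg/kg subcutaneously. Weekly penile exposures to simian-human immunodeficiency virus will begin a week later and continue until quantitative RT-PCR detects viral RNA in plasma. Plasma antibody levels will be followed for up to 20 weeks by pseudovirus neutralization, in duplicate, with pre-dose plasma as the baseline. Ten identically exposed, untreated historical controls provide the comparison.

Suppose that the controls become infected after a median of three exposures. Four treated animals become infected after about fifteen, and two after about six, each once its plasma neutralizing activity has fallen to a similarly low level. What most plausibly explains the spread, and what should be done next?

Let's sketch antibody level against time. All six animals become infected at a similarly low level, but two get there around week six and four around week fifteen. Chance exposure outcomes or resistant virus could cause early infection, but we would then expect breakthrough while plasma activity was still high. We need to explain why the antibody disappeared early.

Could it be poor injection or ordinary variation in clearance? With a half-life of roughly one to two weeks, halving the absorbed dose costs only a week or two. A nine-week gap needs a huge dosing shortfall or clearance more than twice as fast.

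However, we've given macaques a human protein. Some will make antibodies against it, typically within two to four weeks, which block it and speed its removal. We'd then see normal early levels followed by an abrupt drop.

So the likeliest explanation is an anti-drug antibody response in those two animals. We should test stored serial plasma from all six for anti-10-1074 antibodies against their pre-dose samples, and match onset to the decay curves. We should report all six, relating protection to concentration, because early loss from this cross-species response would probably understate durability in people.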